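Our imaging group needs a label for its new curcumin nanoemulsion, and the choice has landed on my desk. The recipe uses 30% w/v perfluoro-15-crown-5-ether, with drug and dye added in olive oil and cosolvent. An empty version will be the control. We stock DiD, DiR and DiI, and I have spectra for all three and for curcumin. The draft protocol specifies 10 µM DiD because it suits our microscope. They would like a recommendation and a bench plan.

The drug and dye go into the same small volume of oil and cosolvent, where their concentrations may be about tenfold above nominal. Well-separated spectra exclude direct absorption and resonance energy transfer, but say nothing about other effects of that crowding. I expect curcumin to dim DiD and to leave DiR, only two carbons longer, essentially alone. DiR is my first choice. The evidence is slim and the mechanism unknown, so my plan has to verify it.

First, I'll prepare loaded and empty emulsions for each candidate, in independent batches, with identical oil, cosolvent and processing. Extra oil brightens DiD by itself and could hide a loss.

Second, I'll resuspend them and plate triplicates neat and at 1:2, 1:4, 1:8 and 1:16 in water. Gain stays fixed, with DiD at 644/665 nm, DiR at 750/780 nm and DiI at 549/565 nm.

Third, I'll compute R = (loaded − blank)/(drug-free − blank) at every dilution. This is the deciding number. Droplets largely survive dilution, so even a dimmed dye can give a straight line.

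Fourth, I'll accept a dye whose R is 1 within batch variation. If the microscope forces us to use one that fails, each formulation needs its own calibration, or dimness may pass for poor uptake.

Fifth, I'll hold aliquots at 37 °C for 72 hours and read them alongside refrigerated ones. Percent loss is 100 × (1 − warmed/refrigerated). I expect both DiD and DiR to fade. Medium-chain triglyceride in place of olive oil should lessen DiR's loss. DiI tolerates warmth, but its compatibility with curcumin remains open.

Sixth, I'll check settling by comparing top-layer droplet size and fluorine NMR signal before and after resuspension.

Any recipe change, including that oil swap, sends me back to the paired comparison.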